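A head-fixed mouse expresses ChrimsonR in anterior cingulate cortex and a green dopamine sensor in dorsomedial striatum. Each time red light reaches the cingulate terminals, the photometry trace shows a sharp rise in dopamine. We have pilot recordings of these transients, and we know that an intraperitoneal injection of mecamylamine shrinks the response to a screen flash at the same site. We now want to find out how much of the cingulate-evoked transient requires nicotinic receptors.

Such a transient arises when cortical terminals release glutamate, which can excite cholinergic interneurons, whose acetylcholine opens nicotinic receptors on dopamine axons. Other routes may contribute, including collaterals to the midbrain.

As a simplification, write the baseline peak as B = N + R, where N is the nicotinic part and R is the rest. If a drug removes a fraction b of N, the peak becomes P = (1 − b)N + R. The fractional loss is then 1 − P/B = bN/B. An unchanged peak can therefore mean that either N or b is small.

The screen flash cannot supply b. Systemic mecamylamine at 10 mg/kg can remove over half of a visual response while leaving the optogenetic one intact. Strong artificial drive may overcome a partial block, although that explanation is untested. Peripheral effects limit the dose, and dimmer light is not a proven remedy. To raise b, deliver the drug where you record.

1. Implant an optofluid cannula to stimulate, record and infuse at one site.
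2. Load fresh, filtered mecamylamine, 2 µg/µL in sterile saline, into a pump-driven 10 µL gas-tight syringe.
3. Record about 7.5 minutes of baseline, stimulating every 30 seconds. Use 10 ms pulses of 625 nm light at 5.5 mW, singly and in 20 Hz trains of three and ten.
4. Infuse at 0.06 µL/min and record again after about 10 minutes.
5. Give the same mice saline on separate, counterbalanced days.
6. Take peaks within two seconds of stimulation, using a shared mean and standard deviation for any z-scoring. Compare 100 × P/B between drug and saline within mice at each pulse number.

Expect to lose somewhat more than half. Since b may still be below one, the remainder need not equal R. These settings rest on limited evidence, and this roughly 10 mM solution could also block NMDA receptors, so check that evoked acetylcholine survives it.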